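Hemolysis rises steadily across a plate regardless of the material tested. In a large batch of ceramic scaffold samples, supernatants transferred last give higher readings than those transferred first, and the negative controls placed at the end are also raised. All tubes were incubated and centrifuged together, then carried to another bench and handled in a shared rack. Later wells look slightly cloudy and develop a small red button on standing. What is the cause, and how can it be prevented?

The cause is almost certainly intact red cells carried over from disturbed pellets. Carrying the rack and jostling it with each transfer progressively resuspends them, and they add both absorbance and scatter. The red button is the giveaway, because free hemoglobin does not settle.

To confirm it, respin some late supernatants, including the negative controls. A red pellet and readings that fall to the early values establish carryover. Any remaining excess suggests real lysis during the wait, so shorten the time on the cells.

For the next run:

- Spin at about 800 g for 10 to 15 minutes with a gentle brake, in batches you can transfer within a few minutes.
- Work beside the centrifuge, lifting each tube out individually.
- Draw a fixed volume from near the top, well clear of the pellet and scaffold.
- Respin that supernatant in a clean tube or V-bottom plate before transferring it to the reading plate.
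- Stagger incubations to match the batches, randomize sample order, and place negative controls at the start, middle and end.

An extra reading near 700 nm will flag cloudy wells, since hemoglobin barely absorbs there. Don't correct the existing plate by subtracting a trend, as carryover varies between tubes. Respin and reread it if the samples are fresh, and otherwise repeat the run.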